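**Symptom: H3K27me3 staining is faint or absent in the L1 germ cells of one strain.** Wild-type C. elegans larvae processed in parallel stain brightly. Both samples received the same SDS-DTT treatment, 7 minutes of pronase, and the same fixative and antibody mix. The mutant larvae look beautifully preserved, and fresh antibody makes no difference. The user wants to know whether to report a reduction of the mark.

Signal appears only where digestion has let antibody through, and strains with apparently normal cuticles digest at different rates. Seven minutes suits some, while others require 15–30. These figures are only informal guides. Pristine larvae with dark somatic nuclei suggest underdigestion.

**Remedy:** Repeat, timing each tube separately. Inspect a 1–2 µL drop every few minutes, and add 900 µL L-15 with serum at the first increase in fragments and dust-like cells. Do not lengthen every digest, because fast strains may disintegrate. If larvae survive 30 minutes unbroken, record their missing signal as a technical failure.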